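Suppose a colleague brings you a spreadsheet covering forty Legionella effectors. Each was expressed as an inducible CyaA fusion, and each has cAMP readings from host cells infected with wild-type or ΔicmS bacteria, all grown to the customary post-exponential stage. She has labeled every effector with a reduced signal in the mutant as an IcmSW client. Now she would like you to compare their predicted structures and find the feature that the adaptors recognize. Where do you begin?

You begin with her labels, because your search can be no better than they are. When an icmS mutant reaches stationary phase, it breaks down DotL, the coupling protein of the secretion machine. Now even cargo that ignores IcmSW gets out less well. Her client list may be padded with proteins that have no recognition feature to find.

She will tell you that both strains were at the same stage. They were, but only one lost DotL at that stage.

So ask for new measurements. The machine already runs in exponential cells. Have her add IPTG early in exponential growth, induce for around two and a half hours, and harvest late in exponential growth, while a blot still shows wild-type DotL levels in the mutant. For each fusion, take mutant cAMP over wild-type cAMP, with secretion-deficient background removed from both. RalF should sit near one, and SdeA well below.

How wrong was the first spreadsheet? I cannot give you a dependable figure, although running RalF at both stages will give her an estimate. Relabel from the earlier harvest, and then compare your structures.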